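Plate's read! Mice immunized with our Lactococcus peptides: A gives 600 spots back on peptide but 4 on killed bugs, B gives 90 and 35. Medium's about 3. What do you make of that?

B is the one I'd back. Cells primed with it appear to recognize something processed from the bacteria: 35 spots is about ten times background and over a third of the peptide response. That's a healthy fraction, since whole bugs deliver far less of any one epitope than a well full of peptide does.

A is a strong immunogen, but 4 against 3 is no response to the bacteria. Most likely it's cryptic, meaning that it binds MHC well but isn't generated efficiently from the intact protein. Check whether it lies in a cleaved signal peptide. Alternatively, its protein may be scarce under your growth conditions, or secreted and washed away before killing. Less likely, the cells recognize a synthesis impurity, which a fresh, purified batch would reveal.

The thing to establish for B is that those 35 spots depend on the immunization, because killed bacteria can trigger cytokine on their own. If A and B were separate groups of mice, A's 4 spots already argue well against that. Repeat with four or five mice read individually, alongside adjuvant-only controls, using purified CD4s with naive presenting cells and an MHC II blocking condition. Titrate the bugs at roughly 1, 10 and 100 per presenting cell, as you may be off the best dose. A strain lacking B's source protein would be the cleanest control if one is available.

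If B holds up, go ahead with mapping its core and ordering a tetramer. Meanwhile, give mice live Lactococcus by your intended route and recall with both peptides at 10 to 14 days. A response tells you that the bacterium itself primes these cells, and it gives A a fair chance if its protein is only made in vivo. Include a group injected with killed bugs in adjuvant, since oral Lactococcus often primes weakly.

Don't drop B if those wells are flat, because priming with whole bacteria can leave cells for a useful epitope too rare for ELISpot. The better test is tetramer enrichment from draining nodes after live exposure, looking for more CD44-high CD4 binders than in sham mice, with minimal CD8 staining. If that fails too, I'd screen more candidates by peptide immunization, as you did here.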